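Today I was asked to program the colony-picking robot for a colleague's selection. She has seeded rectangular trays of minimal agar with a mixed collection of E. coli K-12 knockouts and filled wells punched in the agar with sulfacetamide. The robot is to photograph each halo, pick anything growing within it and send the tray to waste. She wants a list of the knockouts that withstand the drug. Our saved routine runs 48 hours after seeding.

That routine would discard the trays before the interesting cells showed themselves. With a sulfonamide, even resistant knockouts can crawl along inside a halo long after the surrounding lawn has filled in. I'll make the 48-hour pass photograph only, label empty halos "pending" and disable disposal. Picking moves to day seven, with parent-only trays held equally long to show background growth. I have no timing data for wells, so I'll add daily images and extend the run if library colonies are still gaining on the controls.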